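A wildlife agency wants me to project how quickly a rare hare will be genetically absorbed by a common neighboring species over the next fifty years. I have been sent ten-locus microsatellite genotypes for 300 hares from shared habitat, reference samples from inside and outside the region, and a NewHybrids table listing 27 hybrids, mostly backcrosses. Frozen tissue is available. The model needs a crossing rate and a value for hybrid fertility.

Normally I would take the crossing rate from the table and treat backcrosses as proof of fertility, but that assumes the hybrids are real. Microsatellites mutate to the same lengths in isolated species, and a panel this size can make about a tenth of pure individuals appear mixed. That could account for all 27, and I would be forecasting an absorption that is not happening. The estimate has a narrow basis and depends on the cutoff, so I need one for this panel.

1. I will simulate parentals, F1s, F2s and backcrosses from the references and classify them with the agency's settings.
2. I will multiply the share of parentals called hybrid by 300. If 27 lies within that prediction's uncertainty, the table does not demonstrate crossing.
3. I will repeat the assignments on subsets, without references, and in Structure at K = 2. Calls unique to NewHybrids stay unresolved, since Structure can overlook true hybrids.
4. I will request thousands of SNPs for suspects and references, looking for intermediate ancestry.

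Only confirmed hybrids will inform either parameter. If SNPs reveal no admixture despite shared habitat, I will tell the agency that the evidence supports strong isolation.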